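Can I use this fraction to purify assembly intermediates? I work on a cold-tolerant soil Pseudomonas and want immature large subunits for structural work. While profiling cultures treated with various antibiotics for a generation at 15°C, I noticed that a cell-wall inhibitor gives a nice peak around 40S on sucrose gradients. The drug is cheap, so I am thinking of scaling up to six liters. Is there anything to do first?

Particles of quite different origins can sediment near 40S, so your fraction may contain few intermediates. E. coli can develop a peak there after about a doubling in vancomycin at 15°C, perhaps because cells lyse. That explanation is unconfirmed and may not extend to your organism or drug, so test a small culture before scaling up.

Timing is the most useful first check. Measure the doubling time and minimum inhibitory concentration at 15°C, add [14C]-uridine together with the antibiotic, and harvest at about 1%, 15% and 100% of a generation. Record counts and A260 against vehicle and a translation inhibitor, while following turbidity and RNA release. Regard a peak that only emerges late as possible damage.

Next, examine its contents. You want more unprocessed 23S rRNA, as a share of total 23S, than in matching vehicle fractions, plus bound assembly factors. Absent late-binding proteins prove little, because degraded subunits can lack them too.

Finally, remove the antibiotic and chase with a 1000-fold excess of unlabeled uridine for several hours, treating a vehicle culture identically. Scale up if the particle forms early, looks immature and goes on to make mature subunits.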